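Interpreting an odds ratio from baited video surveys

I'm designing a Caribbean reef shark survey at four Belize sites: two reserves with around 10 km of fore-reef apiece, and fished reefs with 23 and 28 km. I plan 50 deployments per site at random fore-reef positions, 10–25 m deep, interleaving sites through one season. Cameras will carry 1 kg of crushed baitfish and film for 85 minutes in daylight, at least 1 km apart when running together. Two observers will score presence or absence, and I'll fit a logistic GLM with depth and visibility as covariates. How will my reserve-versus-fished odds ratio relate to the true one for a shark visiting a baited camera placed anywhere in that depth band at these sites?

Fifty deployments sample a 10 km reserve more densely than a longer fished reef, but each random placement still estimates the local probability of a visit. Sampling a greater share of habitat does not raise that probability. Equal effort weights the fished reefs 50:50 instead of roughly 45:55 by length, which matters little unless they differ enormously.

Besides revealing sharks, bait could draw one animal to several cameras or teach it to return. This would need to be frequent to distort the comparison. With 1 km spacing, small baits and deployments spread over a season, substantial interference or conditioning is unlikely. Attraction itself is part of the quantity being estimated, and the same rig is used everywhere.

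The camera can also miss visitors in murky water, but sharks approaching bait generally come close, and visibility is recorded. Covariate adjustment gives a conditional odds ratio, which should differ only modestly from the pooled one unless those covariates have strong effects.

The estimate should therefore approximate the true visit odds ratio for these sites, with no appreciable inflation from reserve size. Its interval will be wide if sightings on fished reefs are few. It describes visits at these four reefs and is not a density ratio or proof that protection caused the difference.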